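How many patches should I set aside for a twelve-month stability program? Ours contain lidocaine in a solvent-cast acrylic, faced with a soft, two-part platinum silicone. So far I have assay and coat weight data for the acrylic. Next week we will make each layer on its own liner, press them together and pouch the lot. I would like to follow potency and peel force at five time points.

Multiply time points by storage conditions by patches consumed at each pull, then add spares. However, your planned patches could split during peeling from day one, because already cured silicone grips acrylic poorly. You would be tracking the wrong interface.

Instead, let liquid silicone wet the matrix before heating both together, starting at 100 °C for 10 minutes. For a complete cure, get matrix solvent under 1% beforehand and use 15–20 mg/cm² of silicone, since 10 is marginal. These settings come from another drug, so confirm lidocaine content and clean removal before pouching.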